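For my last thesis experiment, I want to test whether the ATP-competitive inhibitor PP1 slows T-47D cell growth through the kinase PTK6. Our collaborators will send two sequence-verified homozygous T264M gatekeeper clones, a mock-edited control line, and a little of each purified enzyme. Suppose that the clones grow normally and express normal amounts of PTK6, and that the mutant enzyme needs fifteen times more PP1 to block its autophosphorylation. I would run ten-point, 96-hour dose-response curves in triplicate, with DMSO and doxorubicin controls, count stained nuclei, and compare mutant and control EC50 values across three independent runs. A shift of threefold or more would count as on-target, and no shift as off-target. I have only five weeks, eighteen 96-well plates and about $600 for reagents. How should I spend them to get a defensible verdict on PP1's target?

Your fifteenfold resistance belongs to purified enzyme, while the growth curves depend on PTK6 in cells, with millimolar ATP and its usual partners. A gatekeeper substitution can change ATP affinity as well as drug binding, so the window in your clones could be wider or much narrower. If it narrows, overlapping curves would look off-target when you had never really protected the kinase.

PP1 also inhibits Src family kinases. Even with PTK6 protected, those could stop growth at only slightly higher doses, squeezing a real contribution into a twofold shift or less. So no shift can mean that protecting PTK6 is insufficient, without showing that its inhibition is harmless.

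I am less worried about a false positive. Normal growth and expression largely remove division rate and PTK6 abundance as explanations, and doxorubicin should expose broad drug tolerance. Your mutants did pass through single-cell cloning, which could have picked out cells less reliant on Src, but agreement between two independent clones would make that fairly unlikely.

But could both clones have become more reliant on Src? A gatekeeper mutant may phosphorylate itself while handling other substrates poorly. Cells could then grow normally by leaning on a related kinase that PP1 also blocks, which would erase or even reverse your shift.

Use week one to compare equal amounts of the enzymes on a separate substrate, with and without inhibitor, at millimolar ATP, which also addresses the affinity worry. Buy small amounts of a Src family inhibitor that spares PTK6 and a PTK6 inhibitor that spares Src, checking in that assay that the mutant resists the latter. Then plate both beside PP1 and doxorubicin. Duplicate wells let you fit three runs on fifteen plates.

Resistance specific to the PTK6 inhibitors, including PP1, would support action through PTK6. A weak enzyme and clones selectively sensitized to the Src inhibitor would suggest compensation, leaving PP1's target unassigned. I would read an absent PP1 shift as evidence for other targets only if the mutant is fully active and its cells show no such sensitization.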